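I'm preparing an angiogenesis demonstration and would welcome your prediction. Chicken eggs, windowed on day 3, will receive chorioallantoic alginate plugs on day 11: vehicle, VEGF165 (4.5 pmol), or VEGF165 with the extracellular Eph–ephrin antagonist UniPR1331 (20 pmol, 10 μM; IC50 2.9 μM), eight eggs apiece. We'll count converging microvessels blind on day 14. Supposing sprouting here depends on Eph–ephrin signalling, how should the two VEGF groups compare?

An alginate plug is a small, water-rich depot that releases its contents directly onto the chorioallantoic membrane. VEGF165 stimulates the vessels beneath it, and over about three days new microvessels converge on the plug like spokes. By day 11 the membrane's own rapid vascular growth is slowing, so this response should stand out against vehicle. Eph receptors and ephrins act at contacts between cells, helping endothelial sprouts form and organize, and an extracellular antagonist can reach them without entering cells.

The point to weigh is local exposure. Twenty picomoles at 10 μM implies a plug of about 2 μL, starting at roughly 3.4 times the IC50. A simple binding curve would give roughly 75 to 80% inhibition at that concentration, declining as the compound diffuses away. The dose would be negligible if spread through the egg, but the tissue you are scoring lies against the source and receives the antagonist as VEGF is starting the response. UniPR1331 is also lipophilic, which should favour some retention in nearby tissue. Declining exposure is a reason to expect incomplete inhibition, and it prevents translating the IC50 into a precise reduction in vessel number.

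Given that sprouting depends on Eph–ephrin signalling, I would expect fewer converging microvessels with VEGF plus UniPR1331 than with VEGF alone. The VEGF plugs should show the clearest spoke pattern, the vehicle plugs should attract few vessels, and the combination should fall between them, with a sparser pattern around the plug and normal vessels farther away. Eggs vary, so individual counts may overlap, and eight per group will reveal a substantial reduction more reliably than a slight one. For the demonstration, plot every egg's count with the group mean and express inhibition as the share of the VEGF-induced increase over vehicle that is lost.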